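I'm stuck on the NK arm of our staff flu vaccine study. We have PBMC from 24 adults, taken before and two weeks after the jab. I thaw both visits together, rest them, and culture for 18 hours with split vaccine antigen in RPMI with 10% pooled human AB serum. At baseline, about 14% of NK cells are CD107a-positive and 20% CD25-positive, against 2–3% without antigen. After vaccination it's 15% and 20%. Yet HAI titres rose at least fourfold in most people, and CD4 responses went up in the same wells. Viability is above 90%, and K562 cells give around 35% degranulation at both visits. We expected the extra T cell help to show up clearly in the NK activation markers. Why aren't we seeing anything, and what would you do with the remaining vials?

The likeliest culprits are your pooled AB serum and your readouts. The serum's anti-influenza IgG forms immune complexes and triggers CD16, raising CD107a and CD25 at both visits, while your participants' new antibodies never enter the well. CD25 here depends on IgG and type I interferon, with little need for IL-2, so IFN-γ shows T cell help better. The viability, K562 and CD4 results argue against damaged cells or failed vaccination.

This may not hold everywhere, so first test spare donor cells with an antigen titration in intact and protein G-depleted portions of one serum lot, and FBS. CD107a and CD25 should fall without IgG and return with add-back, while IFN-γ persists.

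Then pilot four to six good CD4 responders:

- For T cell help, compare intracellular IFN-γ between visits in intact and depleted serum, with anti-IL-2 or isotype. Add monensin and brefeldin for the last three hours. Don't count on depletion revealing a CD107a or CD25 boost. If responses are weak, try a trace of IL-12 and IL-18, titrated to do little alone.
- For the antibody contribution, measure CD107a at six hours on the same baseline cells with about 1% heat-inactivated plasma from each visit, if you stored it. One donor's NK cells can test all the plasmas without costing study vials. Plasma taken after intramuscular vaccination can raise CD107a but may also lower it, so check the direction and analyse each vaccine type separately.

Analyse CD56-bright and CD57-negative cells separately, since they respond best to cytokines. Stratify by CMV status too, as seropositive people often gain little antigen-induced IFN-γ. If IFN-γ stays flat throughout, even at limiting antigen, the boost may really be small in these already primed adults.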